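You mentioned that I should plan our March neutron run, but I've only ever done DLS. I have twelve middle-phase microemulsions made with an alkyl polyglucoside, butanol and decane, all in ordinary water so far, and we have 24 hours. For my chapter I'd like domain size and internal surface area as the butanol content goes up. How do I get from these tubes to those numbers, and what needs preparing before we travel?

Remake the samples in D2O and measure the middle phases by small-angle neutron scattering (SANS). The peak gives domain size and the tail gives surface area. Ordinary water has almost no contrast against decane, and 24 hours is ample.

Before travelling:

- Match compositions by volume, since D2O is 11% denser. Start a month ahead, because phase boundaries can shift and you may need to adjust the butanol.
- Equilibrate at the measurement temperature and record all three layer volumes to estimate each middle phase's water fraction.
- Arrange safety paperwork, temperature control and tightly stoppered 1 mm quartz cells, each needing roughly 0.4 mL.
- Bring the whole tubes plus spares, re-equilibrate on site, and draw off the middle layers by syringe.

Ask for about 0.003 to 0.4 Å^-1 on absolute scale, allowing an hour per sample, plus transmissions, empty cell and blocked beam. Check one sample in a thinner cell for multiple scattering.

Fit each peak with the Teubner-Strey model in SasView. The repeat distance d is roughly 2π/q at the peak, and domains are about d/2 across for equal oil and water volumes.

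After subtracting the flat background, divide the plateau in Iq^4 by 2π(Δρ)², where Δρ is the scattering length density contrast, to get area per volume. If the calibration is doubtful, normalise by the scattering invariant, using your water fractions.

Label that area as apparent, because sugar headgroups may add tail scattering and inflate it. Compare it with the bicontinuous estimate 14φ(1-φ)/d, where φ is oil's share of the oil plus water volume. If there is no plateau, report that estimate instead, marked as model-dependent.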